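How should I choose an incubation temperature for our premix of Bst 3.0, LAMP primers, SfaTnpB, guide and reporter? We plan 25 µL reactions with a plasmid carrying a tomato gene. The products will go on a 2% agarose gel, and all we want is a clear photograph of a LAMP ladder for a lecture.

That mix puts an amplifier and a less heat-tolerant detector at one temperature. Since such detectors make plenty of signal from little product, chasing yield can cost you the readout. For fluorescence, this pair does best around 46–48 °C once the LAMP reagents are diluted, and goes dark at ordinary LAMP temperatures.

That loss matters only if you need reporter cleavage, however. Your result is the DNA itself, and ladders form in the hotter reactions even when the tubes stay dark.

Choose in the ordinary way. Run 55, 60 and 65 °C with no-template controls, and photograph the clearest ladder whose control lane shows no amplification.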